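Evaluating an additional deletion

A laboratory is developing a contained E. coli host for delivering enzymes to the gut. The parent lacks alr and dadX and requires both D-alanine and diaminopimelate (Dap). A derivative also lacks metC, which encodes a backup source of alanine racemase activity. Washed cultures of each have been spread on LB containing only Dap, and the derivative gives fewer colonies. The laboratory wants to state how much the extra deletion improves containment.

The comparison must also be made on a medium that keeps weak-walled cells alive. LB can miss most D-alanine escapees, probably because they burst before forming colonies. Osmoprotective agar may recover about ten times as many, and the apparent advantage of deleting metC may disappear there.

1. Autoclave 75 g/L brain-heart infusion with 20 g/L agar. Separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes. Prepare LB agar alongside it.

2. From each medium, pour viable-count plates containing 200 µg/mL D-alanine and 50 µg/mL Dap. Pour selective plates lacking D-alanine, lacking Dap, and lacking both.

3. Wash independent cultures of parent and derivative, and divide each between the media. Incubate at 37°C until counts stop rising.

4. Confirm colonies on the selective medium that produced them, since transfer to LB may kill true escapees.

5. Divide confirmed escapees by viable cells plated, N, for each medium. When none appear, report 3/N as the 95% upper bound. Choose N so that this bound falls below the target.

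6. Give frequencies and parent-to-derivative ratios, with confidence intervals, for both media. The highest frequency governs the containment claim. Until then, any improvement on LB must carry the warning that it may shrink or vanish under osmoprotection.

Retest both requirements after every deletion or change of background, because removing metC can increase slow-growing Dap escapees. Assess persistence in the gut separately. Methionine in rich agar represses metC, so its deletion may help where methionine is scarce even if the plates show no significant benefit.

The tenfold estimate rests on few strains and cannot replace measurement. The media also differ in nutrients, leaving osmotic rescue likely but unproven, and the evidence extends only to cell-wall safeguards.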